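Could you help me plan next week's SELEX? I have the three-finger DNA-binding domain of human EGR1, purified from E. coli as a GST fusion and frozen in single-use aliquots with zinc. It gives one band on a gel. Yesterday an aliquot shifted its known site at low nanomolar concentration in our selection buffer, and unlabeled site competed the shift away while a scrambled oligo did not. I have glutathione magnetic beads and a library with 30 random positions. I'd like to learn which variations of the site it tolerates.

Go ahead with the aliquots in your freezer. With an untested human zinc-finger array I would recommend wheat germ extract, since bacterial expression often yields no motif and a tidy band says little about activity. Your competition experiment settles that question for this batch. It binds DNA tightly and specifically in the very buffer you will use, so changing hosts would solve nothing.

1. Block the beads with BSA, load a freshly thawed aliquot and wash. Prepare GST-only beads alongside.
2. Add the double-stranded library and bind for an hour in your zinc-containing buffer. Leave out EDTA.
3. Wash thoroughly and amplify the retained DNA. Finish with one extra cycle using fresh primers and nucleotides, then remove single-stranded material with mung bean nuclease.
4. Carry out three or four rounds in duplicate, with a new aliquot each time.
5. Sequence the input and all rounds.

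Estimate tolerance from the earlier rounds, because the best sites crowd out weaker variants later. Then verify a few of those variants with your gel shift.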